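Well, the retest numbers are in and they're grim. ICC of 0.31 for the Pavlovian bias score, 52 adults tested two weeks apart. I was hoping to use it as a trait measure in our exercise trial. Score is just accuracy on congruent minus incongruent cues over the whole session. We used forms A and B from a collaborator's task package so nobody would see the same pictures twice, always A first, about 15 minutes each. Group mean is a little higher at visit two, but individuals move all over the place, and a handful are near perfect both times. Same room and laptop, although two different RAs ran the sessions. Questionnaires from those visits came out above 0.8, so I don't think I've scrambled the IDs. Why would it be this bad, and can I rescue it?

Most likely it's the measure: 0.31 is unfortunately ordinary for this task. Subtracting correlated accuracies removes stable variance while keeping the noise, and early luck shapes learning. Your near-perfect scorers also get zero whatever their bias.

Next I'd suspect practice, since only some people work out the structure, then unequal forms. Always running A first confounds these two. The RAs are less likely, but compare their change scores.

Start with split-half reliability for each visit, using random splits within cue and Spearman-Brown correction. Below about 0.6 suggests you need more trials. Higher values point to practice, forms, state or cue-specific luck. Also compare the forms' feedback probabilities, timing and cue coding, and look for pictures that invite approach or avoidance. If either form has blocks without feedback, score those separately, since hiding outcomes can raise the measured bias.

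For a rescue, fit both visits in one hierarchical reinforcement learning model, estimating the between-visit correlation of the Pavlovian parameter directly. This often helps, but you'd need to model the trial data the same way.

Otherwise, repilot with a practice session, several neutral cues per condition, randomised picture assignments and counterbalanced forms. If reliability stays below about 0.7, drop it as a trait measure. It can still be a secondary outcome compared between arms, provided you power for little gain from baseline adjustment.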